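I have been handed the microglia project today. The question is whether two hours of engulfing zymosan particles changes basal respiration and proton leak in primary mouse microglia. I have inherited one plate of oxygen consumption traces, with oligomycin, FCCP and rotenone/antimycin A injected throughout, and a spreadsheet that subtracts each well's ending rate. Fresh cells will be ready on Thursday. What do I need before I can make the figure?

Trusting the spreadsheet could make zymosan look falsely suppressive. In mycobacteria-laden macrophages, the ending rate can climb after FCCP and the inhibitors, enough to make basal respiration and leak negative. I don't know whether microglia do this, so Thursday is a pilot.

I'll run six wells with FCCP and six with vehicle per treatment. If FCCP leaves a higher ending rate, I'll use each treatment's mean post-inhibitor minimum from its vehicle wells. I'll subtract that from the last baseline for basal respiration and from the oligomycin low point for leak.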